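When does finding a label mean that you have found its source? Cells tagged with radioactive metal can be followed by PET, but those that die release the metal, which settles in bone. The scan then exaggerates how many cells reached the skeleton.

Antibody secretion can be measured by housing single cells in tiny open particles that capture their output. During loading, antibody drifts between particles, and cells that secreted none appear productive. Each assay detects something that escaped and was held elsewhere.

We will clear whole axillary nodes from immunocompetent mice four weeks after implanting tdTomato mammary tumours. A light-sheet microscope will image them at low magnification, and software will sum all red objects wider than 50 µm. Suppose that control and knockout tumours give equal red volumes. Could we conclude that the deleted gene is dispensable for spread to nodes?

This measurement equates label with cells, downstream of a long-standing source. Anything that traps escaped label will add to it. The tumour is the leaking source, and the node, like bone or the capture particles, retains what arrives. A large background shared by both groups could hide a real difference, so the conclusion is unsafe.

In nodes, tdTomato builds up on follicular dendritic cells whether or not metastasis occurs. Their networks are large enough to pass a size filter, and adding a CD45-negative requirement would not remove them. The other two assays can intercept stray label with a metal-binding drug or blocking antibody, but here it must be recognised afterwards.

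1. Collect at matched primary tumour sizes, recording weights and days since implantation.
2. Cryosection nodes at three or more separated levels, unless staining is validated in cleared tissue.
3. Stain for CD21/35 and IgD, and exclude signal following CD21/35-bright follicular networks.
4. Disregard specks within macrophages, and compare groups, blinded, using only intact, nucleated cells filled with tdTomato.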